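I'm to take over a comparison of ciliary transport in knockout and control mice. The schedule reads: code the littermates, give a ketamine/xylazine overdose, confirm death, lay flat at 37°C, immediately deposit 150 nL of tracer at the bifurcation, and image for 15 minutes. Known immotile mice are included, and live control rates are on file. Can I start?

Observer bias comes to mind first, but the animals are coded. I'm warier of judging a missing part by an output that something else might supply. Bacteria lacking their transferrin receptor can still grow on that iron source, probably because another transporter scavenges what leaks out.

My equivalent would be exhalation, which can give mice with immotile cilia around 80% of normal clearance. But that takes a breathing mouse, and mine will be dead before the tracer goes in. Warm and freshly euthanized, they should retain ciliary transport with no airflow to imitate it.

I'll run it as written and compare initial slopes. Labs' findings vary, so I'll check the controls already included, expecting normal mice near their live rate and immotile ones near zero.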